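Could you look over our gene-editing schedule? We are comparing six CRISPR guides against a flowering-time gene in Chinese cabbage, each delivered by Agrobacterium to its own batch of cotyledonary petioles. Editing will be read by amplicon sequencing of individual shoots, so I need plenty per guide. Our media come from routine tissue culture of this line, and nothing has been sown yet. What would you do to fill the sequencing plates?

Sow all six batches on 50 µM tenoxicam, then withdraw it when you cut the cotyledons. This immune dampener can yield around a third more shoots, whereas waiting until co-cultivation or shoot induction gains nothing. Also retune NAA on inoculated petioles, testing upward from your routine dose at constant cytokinin. Infection can cost half your shoots and increases the auxin they need. The tenoxicam evidence is limited, and extra shoots do not guarantee extra independent edits, so run solvent-only seedlings alongside and record which explant each sample came from.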